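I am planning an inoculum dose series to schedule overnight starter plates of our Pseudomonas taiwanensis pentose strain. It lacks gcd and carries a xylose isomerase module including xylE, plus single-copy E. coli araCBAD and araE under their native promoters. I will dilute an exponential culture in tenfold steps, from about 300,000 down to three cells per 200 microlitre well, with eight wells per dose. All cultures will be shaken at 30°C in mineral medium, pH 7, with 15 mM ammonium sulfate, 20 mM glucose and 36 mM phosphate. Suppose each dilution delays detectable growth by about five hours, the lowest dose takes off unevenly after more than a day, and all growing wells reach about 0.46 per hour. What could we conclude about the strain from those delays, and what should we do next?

It is tempting to read longer waits at lower doses as a lag that depends on cell density, so I first need the delay from ordinary growth. At 0.46 per hour, making up a tenfold dilution takes ln(10)/0.46 = 2.30/0.46 = 5.0 hours. That matches the supposed spacing. Going from 300,000 cells to three takes five steps, adding 5 × 5 = 25 hours, so a wait of more than a day is also expected.

Uneven takeoff could suggest a subpopulation that struggles to start, but wells averaging three cells will commonly receive anywhere from one to six. That alone spreads takeoff by ln(6)/0.46 = 1.79/0.46 = 3.9 hours. A fraction exp(−3) = 0.05 will receive none, so an empty well among eight would be unsurprising.

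Could the medium or handling be hiding something? Losing gcd removes periplasmic oxidation of glucose to gluconate, but direct uptake and phosphorylation remain, and gluconic acid should not accumulate. Ammonium use releases acid, but mainly at high biomass, against 36 mM phosphate. The pentose modules could impose a burden, yet there is no pentose to induce the arabinose genes or supply inhibitory intermediates, and any constant cost is already in the measured rate.

Dilution and shaking could deprive sparse cells of carbon dioxide or shared protection against peroxide. That would stretch the spacing at low doses, however, and it stays at five hours. Evaporation over the longer wait could concentrate the medium, but the late wells reach the same growth rate, which argues against a meaningful effect.

I would conclude, with high confidence, that these delays reflect ordinary exponential growth plus sampling of very few cells. They give no evidence of a density requirement or an engineering defect, although a lag shared by all doses would not show in the spacing.

Next I would simply schedule the starters from the series, choosing the dose that reaches the desired density at harvest and allowing five more hours per tenfold dilution. I would stay at or above about 300 cells per well, where sampling variation is only 1/√300, or about 6%.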